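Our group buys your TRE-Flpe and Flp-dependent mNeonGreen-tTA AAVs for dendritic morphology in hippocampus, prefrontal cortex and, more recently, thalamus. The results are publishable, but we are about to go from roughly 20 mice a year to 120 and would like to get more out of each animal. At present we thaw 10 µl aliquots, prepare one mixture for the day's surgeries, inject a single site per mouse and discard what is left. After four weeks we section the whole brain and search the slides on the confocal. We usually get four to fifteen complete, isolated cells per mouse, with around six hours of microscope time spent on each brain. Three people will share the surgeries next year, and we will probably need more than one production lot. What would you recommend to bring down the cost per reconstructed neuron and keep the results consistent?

The biggest gains should come from injecting more sites per mouse and searching off the confocal, since animals and microscope time probably cost you more than virus. Where the design allows, inject both hemispheres and two or three well-separated regions, first checking that labelled axons don't obscure the other sites. The mouse remains your statistical unit, so extra cells won't replace animals.

Cut 200 to 300 µm sections through the targets only, screen at 4x or 10x on a widefield microscope or slide scanner, and take just the complete, isolated cells to the confocal. At 120 mice, halving your six hours saves 360 hours a year.

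Make a separate mixture for each region, because the TRE leak that starts labelling varies with cell type. With PHP.eB, starting driver:reporter genome ratios are roughly 1:10,000 to 1:1,000 for CA1 and 1:300 for cortex. Try one third, one and three times your starting TRE-Flpe dose with the reporter fixed, and go wider in thalamus if yields are poor. Choose by usable cells per site, since more labelling eventually just adds overlap.

To cut waste, divide stocks once into low-binding aliquots sized for a surgery day and store them at −80 °C. Thawed stock generally keeps for about a week at 4 °C, so group surgeries together. Don't stretch the mixture by diluting it, since activation falls steeply with fewer genomes per cell.

Ask us about reserving one lot of each vector for the year. Otherwise, compare old and new lots in opposite hemispheres of three mice, because matching titres doesn't guarantee matching sparseness. Have all three surgeons practise one protocol with dye, and balance experimental groups across surgeons and lots.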